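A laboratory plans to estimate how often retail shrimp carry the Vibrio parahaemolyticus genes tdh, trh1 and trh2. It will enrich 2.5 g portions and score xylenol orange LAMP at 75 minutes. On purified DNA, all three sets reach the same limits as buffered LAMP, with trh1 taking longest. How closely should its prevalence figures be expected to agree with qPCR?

The assay registers a reaction only once a secondary effect passes a threshold. Any such test tends to drop its weakest true responders. T cells, for instance, can recognise normal cells and discharge granules while producing hardly any cytokine, probably because cytokine needs a stronger stimulus. A cytokine screen then wrongly clears them.

Here amplification stands for recognition, and the fall below pH 6.7 for cytokine production. Expect disagreements to lower the prevalence, perhaps unevenly, so that one gene seems rarer than the others. The slow trh1 set is the first suspect, but the size of any gap must be measured.

Agreement on purified DNA does not prevent one target from amplifying without colour change in shrimp. The laboratory should first spike replicate target-free portions with a tenfold series from 1 to 10,000 CFU, enrich them, and read each target by colour, gel and qPCR. Ladders from tubes that are not yellow mark readout failures. For targets that lag or remain unvalidated, it should retest colour negatives from species-positive samples by qPCR before calculating prevalence.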